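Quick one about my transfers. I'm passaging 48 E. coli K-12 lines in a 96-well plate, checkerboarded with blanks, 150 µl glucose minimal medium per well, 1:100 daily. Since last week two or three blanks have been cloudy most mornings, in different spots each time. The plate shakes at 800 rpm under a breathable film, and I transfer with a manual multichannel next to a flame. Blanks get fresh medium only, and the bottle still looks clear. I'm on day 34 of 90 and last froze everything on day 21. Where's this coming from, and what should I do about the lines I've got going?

It's most likely splashing between wells, followed by multichannel drips. A clear bottle makes the medium unlikely.

Check for wet film, then run two checkerboards overnight, one shaken and one static, plus a medium-only plate. Cloudy blanks only with shaking mean splashing, so try 600 rpm or deep wells. Cloudiness in both suggests pipetting, so use filter tips and avoid blowout. Growth in the medium-only plate means replacing medium and consumables and cleaning the pipette. Always spin plates briefly before peeling the film.

Your lines may have mixed invisibly. Freeze them today, but I'd restart from day 21 once the blanks stay clear, since losing 13 days beats doubting their independence. Streak those stocks to check for foreign organisms (this won't reveal mixed K-12 lines), and freeze weekly.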